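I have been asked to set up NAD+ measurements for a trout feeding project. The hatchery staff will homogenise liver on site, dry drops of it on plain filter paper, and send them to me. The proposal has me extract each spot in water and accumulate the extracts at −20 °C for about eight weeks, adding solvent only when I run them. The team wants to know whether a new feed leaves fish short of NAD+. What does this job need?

My instinct is to allow for some decay and call each value a minimum. I cannot justify that. Water eluates from human blood on untreated cards read some 1.5 to nearly 3 times higher for NAD+ after a couple of months at this temperature. Trout liver might not follow suit, but it too would be biological material sitting in water with no solvent. If it did rise, I could approve an inadequate feed.

I suspect enzymes left active after drying, although a fading internal standard would look much the same. I need not choose between them, because comparing stored with immediate readings exposes the error either way.

First, I will extract spots from a few fish, covering both feeds, and measure one portion of each at once.

Second, I will divide what remains. One set goes into the freezer in water. The other gets 120 µL of acetonitrile per 60 µL of extract before it goes in. That proportion prevents the rise in blood eluates, so it is my best candidate for liver. The order matters most, since solvent added after storage does not take the rise away.

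Third, after eight weeks I will measure both sets, allow for dilution, and divide each result by its immediate value. A condition passes only between 85% and 115%. A result above that range is a failure, however much it resembles good recovery.

Fourth, I will compare the immediate readings with freshly extracted homogenate, to see what the paper itself costs me.

If any extracts have already been frozen in water and that condition fails, I will not scale them down. I will use spare spots, provided I have validated their storage, or request new samples.

I am telling the team that I will run extracts on the day I make them for now, and switch to batching in acetonitrile if it passes.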